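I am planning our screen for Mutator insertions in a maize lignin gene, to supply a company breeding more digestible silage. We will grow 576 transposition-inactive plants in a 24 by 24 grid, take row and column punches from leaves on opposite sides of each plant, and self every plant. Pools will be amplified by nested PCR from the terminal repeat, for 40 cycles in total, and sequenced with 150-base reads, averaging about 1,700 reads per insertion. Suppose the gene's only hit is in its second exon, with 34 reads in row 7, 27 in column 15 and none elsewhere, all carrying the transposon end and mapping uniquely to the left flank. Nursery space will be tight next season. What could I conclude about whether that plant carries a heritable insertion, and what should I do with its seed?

The hit has 34 + 27 = 61 reads, and 61/1,700 is about 3.6% of the average. In a Mutator screen, such a weak signal ordinarily suggests a somatic insertion confined to a small sector, and the seed might be passed over.

That interpretation assumes active transposition and read counts that track template abundance. These plants are inactive, so new somatic insertions should be rare. The same junction also appears in pools drawn from opposite sides of the plant, which a small leaf sector would not explain. Residual activity could produce a large early sector, but that requires an unusual event, and such a sector might itself reach the ear or tassel.

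Read counts, meanwhile, are a poor measure of abundance after 40 cycles of nested PCR. A junction amplifying 1.8-fold per cycle while others amplify 1.95-fold would finish at (1.8/1.95)^40, or about 4%, of their yield. A GC-rich flank, common in maize exons, or a primer mismatch in the terminal repeat could impose such a handicap. Similar counts in the two pools fit a consistently inefficient junction.

The missing right flank means that the target site duplication cannot be confirmed. However, the two ends amplify independently, so one can fail through its sequence or a local rearrangement. A somatic insertion would also have two ends, so the absence does not favour that explanation.

Mispriming on the ordinary gene would not supply a true transposon end, and unique mapping argues against a paralogue. Chimeras or contamination are unlikely to put the same junction into exactly one row and one column while leaving the other pools empty.

The plant at row 7, column 15 therefore very probably carries a heritable insertion, although transmission and any effect on digestibility remain unproven. Its selfed seed should be kept and given nursery priority. Before field space is committed, about a dozen kernels or tray-grown seedlings should be genotyped across the left junction and the product sequenced. About three quarters should be carriers if the parent was heterozygous, and those are the ones to grow on.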